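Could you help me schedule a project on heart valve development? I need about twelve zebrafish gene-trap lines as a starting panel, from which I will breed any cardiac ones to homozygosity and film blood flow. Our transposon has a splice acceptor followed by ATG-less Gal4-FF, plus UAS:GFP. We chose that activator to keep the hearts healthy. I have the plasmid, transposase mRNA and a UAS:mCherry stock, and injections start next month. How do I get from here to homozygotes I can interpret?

A schedule drawn up now would count on lines that may never appear. Without an ATG, Gal4 exists only as a fusion expressed at the trapped gene's level, and Gal4-FF is probably too weak to be seen under those conditions. The toxicity you are avoiding comes from overexpressed Gal4-VP16 and has not been evident even in bright fusion lines. Both points rest on one backbone, so the plan includes a check of yours.

1. Put Gal4-VP16 into your vector and make that your working construct. Keep Gal4-FF only as a challenger.
2. Inject about 25 pg of each plasmid, both alone and with 25 pg of transposase mRNA.
3. Photograph all groups on day three without changing the settings. Plasmid alone should give dark embryos. With transposase, almost every embryo should have green cells, and 20–30% should be bright or broadly labeled. If Gal4-FF is visibly dimmer, drop it. This decision matters most, because it takes days and can save you months of raising unproductive fish.
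4. Grow up the brightest 20–30% from the passing construct. At roughly 0.15 lines per founder with Gal4-VP16, twelve lines require about 12/0.15 = 80 screened founders. Only some lines will be cardiac. Recalculate after your early crosses.
5. Mate founders directly to your mCherry stock and keep patterns that are both green and red. Green-only patterns are enhancer traps, which can account for 40% or more of candidates.
6. Identify each insertion by inverse PCR or 5′ RACE, and confirm an in-frame fusion linked to fluorescence. Expect to miss proteins with signal peptides.
7. Incross the cardiac lines and quantify wild-type transcript in homozygotes before interpreting your films. Anywhere from under 1% to about 30% can remain, so normal flow need not mean that the gene is dispensable.
8. If a line fades, cross it to the tester again. Its GFP may be silenced while Gal4 still works.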